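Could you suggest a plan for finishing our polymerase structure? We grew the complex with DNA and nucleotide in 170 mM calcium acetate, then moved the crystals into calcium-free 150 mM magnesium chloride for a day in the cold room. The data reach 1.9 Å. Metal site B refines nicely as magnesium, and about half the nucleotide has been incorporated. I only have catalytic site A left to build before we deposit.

Start site A as 0.7 calcium and 0.3 magnesium, because calcium can remain the majority ion there after a day's soak. Site B can exchange separately, and product accumulates throughout soaking, so neither identifies site A's occupant at freezing.

Refine both occupancies, totaling at most one, with B-factors near those of the ligands. Keep site B and product fractions independent, and repeat from other starting ratios. The suggested ratio rests on little evidence, so check for excess scattering and an anomalous peak. Accept a lighter ion if there is no excess scattering.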